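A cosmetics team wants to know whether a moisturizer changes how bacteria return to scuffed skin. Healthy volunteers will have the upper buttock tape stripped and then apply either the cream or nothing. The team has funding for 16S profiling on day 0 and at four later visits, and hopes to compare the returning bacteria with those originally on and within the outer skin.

Set the deep baseline at about 10 strips, and make wounds with 15.

**Why not use the fresh wound as the baseline?** Bacterial DNA becomes undetectable around 15 strips, so contaminants could dominate and make both groups look unrecovered.

**Where does each swab come from?** Separate patches on one buttock supply the 0-, 5- and 10-strip baselines. The other buttock carries one wound per follow-up, each swabbed once.

**Will these counts transfer?** Findings vary across labs. Check all four depths by 16S qPCR, and choose the deepest reliably exceeding blanks.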